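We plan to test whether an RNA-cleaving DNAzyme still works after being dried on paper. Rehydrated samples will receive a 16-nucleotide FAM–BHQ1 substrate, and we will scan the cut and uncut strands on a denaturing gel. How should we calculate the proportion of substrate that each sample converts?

Calibrate the two bands before comparing them. A 12-nucleotide RNA with these labels stays over half as bright as its product in a denaturing gel, so check for similar behaviour at your length. Assuming strong quenching would then undercount conversion, while raw proportions would overcount it.

Follow fresh DNAzyme from time zero to plateau, load equally and image unstained without saturation. After background subtraction, f is the rise in product signal divided by the fall in intact signal. Score each paper sample as product/(product + f × intact), using that measured f.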